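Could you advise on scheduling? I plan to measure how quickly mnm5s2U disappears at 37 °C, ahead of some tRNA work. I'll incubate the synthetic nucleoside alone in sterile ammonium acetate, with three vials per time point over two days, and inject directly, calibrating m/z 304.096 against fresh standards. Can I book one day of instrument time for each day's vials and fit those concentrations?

Yes, you can. Following an unusual molecule by one ion does make me ask whether the preparation could convert it into something uncounted. Catalysts sometimes exceed their brief, as when a kinase meant for a peptide probably phosphorylates its linker too and confuses a crystal structure.

For mnm5s2U, extensive digestion of tRNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase can release an unidentified product 154 Da heavier, near m/z 458.1, so the nucleoside reads low. But that requires a digestion, and your vials contain neither RNA nor enzymes. Whatever disappears during incubation is the loss that you want to measure.

Book both days, inject each triplicate as it is sampled, and run fresh standards daily. Use ordinary calibration at 304.096 and fit concentration against time.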